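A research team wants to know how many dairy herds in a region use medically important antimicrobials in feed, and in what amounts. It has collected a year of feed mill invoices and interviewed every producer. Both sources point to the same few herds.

**1. Most people would report the count on which both sources agree. Why does that fall short?**

Premixes sold directly by veterinarians never reach mill invoices, and producers may omit those same products in interviews. Both sources can agree perfectly while missing roughly half the herds obtaining these drugs.

**2. How should the team establish the count and amounts?**

It should obtain prescriptions and sales records from every practice serving each herd, including handwritten prescriptions and older ones still valid. Each prescription is matched to a mill delivery, a veterinary sale or no purchase, and deliveries are matched back to prescriptions. Any purchase or reported use counts a herd, while unfilled prescriptions are listed separately. Grams of drug equal kilograms of feed × mg/kg ÷ 1000, prorated to the study period and then divided by cow-years to give a rate.

**3. Could the team simply double its count?**

No, the evidence for the gap's size is thin, and it should not arise where mills are the only suppliers. Until veterinary records are checked, the team should report "at least N herds" and explain why.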